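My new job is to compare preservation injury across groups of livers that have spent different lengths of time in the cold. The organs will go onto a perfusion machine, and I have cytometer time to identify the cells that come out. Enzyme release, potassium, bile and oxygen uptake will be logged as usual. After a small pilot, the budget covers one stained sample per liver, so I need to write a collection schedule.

The most severely injured livers give up their intact hepatocytes late in perfusion. My instinct was to catch the opening washout, but its hepatocyte share can be close to an order of magnitude lower after severe ischemia than after moderate ischemia. I could reverse the ranking just by collecting too soon.

My one sample should therefore be the mixed perfusate at the end of recirculation, taken before any flush. At rat scale, that means diverting 100 ml and circulating about 400 ml for three hours at 21 °C, with pressure limits held constant. I will pellet at 200 g and stain within an hour, then express ASGR1-positive, CD45-negative, SE1-negative cells as a percentage of whole nucleated cells. I also need absolute counts, because injury shrinks the total.

The support is narrow and confined to rats, so my pilot will compare initial, recirculated and final fractions across fresh, moderate and severe conditions. I want the correct order, with shares rising as aspartate aminotransferase rises and as bile and oxygen uptake fall. I will use the result only to rank groups.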